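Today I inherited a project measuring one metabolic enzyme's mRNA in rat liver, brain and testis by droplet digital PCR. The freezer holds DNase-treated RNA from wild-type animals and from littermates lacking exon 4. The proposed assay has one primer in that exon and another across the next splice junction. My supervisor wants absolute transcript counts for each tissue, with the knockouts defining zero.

I should search for retrocopies before ordering this assay. These reinserted versions of spliced mRNA already have their exons joined, so a recent one could match both primers, and deleting exon 4 of the parent would leave it untouched. If transcribed, it would inflate my wild-type counts and give positive droplets in real nulls. DNase would spare that RNA, and reactions without reverse transcriptase would look reassuringly negative.

I will run the spliced sequence against the rat reference and other strain assemblies, keeping intronless hits even when they sit inside another gene's intron. A missing expression record will not persuade me that a hit is silent.

If copies match, I will align them with the parent and put the primers' 3' ends on differences, keeping one primer in exon 4. Droplet counts cannot identify their source, so I will also run conventional RT-PCR on each tissue from both genotypes and sequence several clones of any product. Once wild types yield only parental sequence and knockouts yield nothing, I can start counting.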